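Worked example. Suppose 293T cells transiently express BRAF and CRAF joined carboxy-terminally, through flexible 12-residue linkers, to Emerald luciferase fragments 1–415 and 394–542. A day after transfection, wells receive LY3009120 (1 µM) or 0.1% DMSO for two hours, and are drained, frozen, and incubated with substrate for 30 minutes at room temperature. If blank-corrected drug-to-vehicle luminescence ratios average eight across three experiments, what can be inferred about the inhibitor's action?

Your signal depends on the two luciferase fragments coming together, so the first question is whether they could do that without help from the kinases. Overexpressed fragments can give some background, but that background is present in the DMSO wells too. To explain your result, the drug would have to increase spontaneous association about eightfold, and there is no good reason for a RAF inhibitor to do so. A constant background would actually shrink the ratio.

The drug might instead increase the amount of the fusion proteins or act on luciferase itself. However, two hours is very short for an eightfold accumulation of proteins that have already been expressed for a day, and direct compound effects on luciferase are usually inhibitory or modest. An intact Emerald luciferase control and a blot would measure these contributions, but neither is likely to approach the size of your effect.

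Draining and freezing also remove free drug and break open the cells, so complexes could dissociate or rearrange during the 30 minutes with substrate. Both arms receive the same handling, and loss of bound drug would tend to reduce the difference. This could affect the exact ratio, but it is unlikely to create a large drug-dependent increase.

You can reasonably infer that LY3009120 promotes or stabilises BRAF–CRAF association in this reporter system. That fits its binding mode, which holds RAF kinase domains in a conformation favouring dimerisation. The eightfold figure describes reporter output and need not mean exactly eight times as many dimers, particularly at endogenous expression levels. It also does not imply pathway activation, because LY3009120 can occupy and inhibit both partners in a dimer. You would need phospho-MEK or phospho-ERK measurements to determine the effect on signalling.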